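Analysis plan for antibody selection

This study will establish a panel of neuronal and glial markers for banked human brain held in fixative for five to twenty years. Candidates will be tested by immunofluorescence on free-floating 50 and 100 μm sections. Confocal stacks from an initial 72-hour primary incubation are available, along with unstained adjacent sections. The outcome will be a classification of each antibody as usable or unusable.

No antibody will be rejected on the initial stacks, because weak or shallow staining is often recoverable without retrieval or clearing. After 18–24 hours of ultraviolet exposure to lower autofluorescence, adjacent sections will receive one, two or three 72-hour incubations, each in newly prepared primary at 1:200–1:250. We anticipate needing two at 50 μm, and three with two secondary applications at 100 μm. Since these schedules have mainly qualitative support, acceptance will require correct morphology and even background-subtracted signal across depth, checked against no-primary controls. Only failure after three incubations will count as unusable.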